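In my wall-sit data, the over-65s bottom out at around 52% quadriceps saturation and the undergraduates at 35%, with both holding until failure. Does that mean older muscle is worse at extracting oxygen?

Not by itself. Saturation reflects the balance of oxygen delivery and use in all the tissue under the probe. I'd check three things first:

1. Even a few millimetres of fat can blunt the fall. Measure it with ultrasound in everyone, plot fall against thickness within each group and include it as a covariate. Matching saturation at 1.5 to 2 and 2.5 to 3 cm spacings doesn't exclude this, since both pairs sample fat. Higher total haemoglobin at the longer pair suggests mixing.
2. Older participants may sit higher or lean on the wall differently, leaving more blood flowing. Standardise knee angle and foot position.
3. They may stop earlier through knee pain or caution. Compare hold times and whether saturation had plateaued.

Next time, add a five minute arterial occlusion, after vascular screening, and express the wall-sit fall as a percentage of each person's range. If the gap vanishes, it was probably optical. If it persists, test oxidative capacity using recovery kinetics with brief repeated occlusions.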